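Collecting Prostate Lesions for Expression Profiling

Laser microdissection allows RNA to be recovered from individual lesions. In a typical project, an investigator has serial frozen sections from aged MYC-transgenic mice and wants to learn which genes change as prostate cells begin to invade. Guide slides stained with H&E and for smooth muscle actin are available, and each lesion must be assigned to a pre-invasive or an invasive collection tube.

Add a neighboring guide slide stained for keratin 5 or p63. Reserve the carcinoma tube for glands that infiltrate stroma or fat and have no basal cells at two levels. Selecting by actin loss would contaminate that tube with pre-invasive tissue, because cribriform lesions often lose almost all their muscle while basal cells persist. Collect small stromal buds separately as apparent microinvasion, noting their basal status. Seek them along cribriform borders, and accept modest nuclei, since these cells look less atypical than those of prostatic intraepithelial neoplasia.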